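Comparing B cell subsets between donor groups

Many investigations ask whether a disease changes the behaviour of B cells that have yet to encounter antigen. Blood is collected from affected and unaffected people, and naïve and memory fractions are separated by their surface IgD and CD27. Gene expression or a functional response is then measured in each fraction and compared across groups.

Memory B cells usually carry mutated receptors, whereas naïve cells retain essentially germline ones. Mutation therefore provides independent evidence of identity, which repeating the sorting measurement cannot supply.

This matters because some memory cells appear IgD+ CD27−. They can approach a third of that gate when it is defined computationally from sequencing-based protein measurements (CITE-seq), and their disease-dependent abundance can imitate an intrinsic change. For reasons still unknown, fluorescence sorting seems to give much cleaner fractions. Published evidence is inconsistent, so each laboratory should examine its own.

Obtain receptor sequences from every donor's fractions and count departures from germline per sequence. Treat substantial mutation or class switching as memory-like, remembering that light mutation is inconclusive and that IgM expression does not exclude memory. Compare the memory-like proportion across groups. Where it differs, run a sensitivity analysis or seek single-cell confirmation.

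Further gating on CD20, CD21 and CD24 is justified only by demonstrated contamination. It reduces recovery, rests on computational testing alone, and does not abolish the association with disease.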